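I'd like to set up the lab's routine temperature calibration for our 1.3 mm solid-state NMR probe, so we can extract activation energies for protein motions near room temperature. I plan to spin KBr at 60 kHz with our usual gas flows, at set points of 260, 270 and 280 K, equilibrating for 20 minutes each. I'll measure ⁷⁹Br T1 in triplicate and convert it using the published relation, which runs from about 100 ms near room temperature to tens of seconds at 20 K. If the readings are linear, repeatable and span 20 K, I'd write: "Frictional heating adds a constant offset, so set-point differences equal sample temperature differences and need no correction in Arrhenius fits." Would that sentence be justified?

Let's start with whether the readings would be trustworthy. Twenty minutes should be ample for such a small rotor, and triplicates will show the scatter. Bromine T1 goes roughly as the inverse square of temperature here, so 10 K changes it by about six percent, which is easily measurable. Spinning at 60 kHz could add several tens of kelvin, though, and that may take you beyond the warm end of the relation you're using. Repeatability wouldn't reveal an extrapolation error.

So would a 20 K span reveal that all is well? Only if you already knew that the sample follows the gas degree for degree, which is what you're trying to find out. An offset that shrinks on warming, read with too steep a scale, could draw the same tidy line.

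You couldn't predict that coincidence at a desk, but a limited set of measurements has turned it up. Near room temperature, bromine T1 can track the set points while the sample warms considerably less, enough to make fitted slopes roughly a third too shallow. Nobody has pinned down why, and not every lab finds it, so your own probe has to answer.

The bromine shift comes almost free, so record it too. If the two KBr readings disagree, though, you'll need a referee. Spin a sealed rotor of neat methanol at 60 kHz with the same flows and set points, and get the temperature from its hydroxyl–methyl separation. Compare both the spans and the absolute values, and use methanol's scale if another method backs its span.

Leave the sentence out, then. A constant offset is still unproven, and even a proven one would need adding before you take 1/T for an Arrhenius fit.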